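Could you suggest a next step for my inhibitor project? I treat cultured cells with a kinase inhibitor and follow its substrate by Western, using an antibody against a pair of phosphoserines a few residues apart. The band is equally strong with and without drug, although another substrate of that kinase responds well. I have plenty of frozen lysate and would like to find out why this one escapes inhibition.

A band adds up every molecule the antibody binds. If yours accepts either phosphoserine, it counts both singly and doubly phosphorylated substrate. Inhibition can drain the double pool into the single pool while the sum barely moves, so first establish whether anything escapes.

Choose a protease that leaves both serines and the epitope on one peptide. Denature, reduce, alkylate and digest 100–200 µg of each lysate. Give every digest equal amounts of heavy synthetic standards for both forms and for an unmodified substrate peptide. Desalt, then capture overnight at 4°C on beads covalently carrying your Western antibody, using separate beads for the unmodified peptide. Wash and elute with CHCA matrix for MALDI mass spectrometry, where the forms lie 79.97 Da apart.

For each form, divide the treated endogenous/standard ratio by the control ratio, then by the unmodified peptide's fold change. Less double form with more single form means the blot concealed a response. If both hold steady within the scatter of replicate captures, an escape mechanism is worth pursuing.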